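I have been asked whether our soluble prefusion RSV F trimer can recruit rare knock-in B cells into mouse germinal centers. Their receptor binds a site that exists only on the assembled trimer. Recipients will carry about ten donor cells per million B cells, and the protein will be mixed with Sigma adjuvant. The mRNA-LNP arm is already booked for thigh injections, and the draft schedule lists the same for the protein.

If I copy the mRNA route, an empty donor gate won't tell me much. A soluble HIV apex trimer in this adjuvant can barely prime from muscle yet work intraperitoneally at the same dose. Whether F behaves that way is unknown to me, so I need to pilot both routes.

My test of priming will be intraperitoneal protein, with antigen-binding donor cells counted in splenic germinal centers on days 8 and 13. Thigh-injected protein, read in inguinal nodes, becomes an extra control. If only that arm is blank, the protein can prime.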